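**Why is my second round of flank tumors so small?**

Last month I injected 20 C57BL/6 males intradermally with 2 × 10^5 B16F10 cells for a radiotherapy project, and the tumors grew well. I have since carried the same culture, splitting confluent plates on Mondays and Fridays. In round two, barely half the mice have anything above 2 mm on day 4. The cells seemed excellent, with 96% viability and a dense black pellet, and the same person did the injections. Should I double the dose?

Keep the dose and replace the cells. Confluent plates and a black pellet strongly suggest that your culture has overgrown. Such cells turn dendritic and give small or missing tumors, probably because they have partly differentiated and slowed down. They pass trypan blue all the same. A good B16F10 pellet is somewhere between white and gray.

Bring up a new vial in DMEM plus 10% serum. Split it initially at 50–60% coverage, and inject after three to five passages. Above all, drop the twice-weekly routine and always split before 80%, or around 6 × 10^6 cells per 10 cm dish. Plating 1.5 × 10^6 may leave you only one day, so check daily until you know their pace, and spread large expansions across more dishes.

Make the pellet a checkpoint at each spin. If it comes down black, abandon that culture even with near-perfect viability. Dark medium and spidery cells are additional clues.

For round three, choose seven- to nine-week-old mice and skip those showing gray or black skin after clipping, since skin in active hair growth is thicker and tends to leak. You need viability of 95% or better, with cells kept on ice and injected inside an hour. Give your usual 2 × 10^5 live cells, then check that the bleb follows a tug on the skin. If it doesn't, the needle went too deep.

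Four days later, most tumors should be 2–4 mm wide, and more than nine mice in ten should exceed 2 mm. Otherwise, go back through color, crowding, counts, viability, and depth. Write down beforehand that tumors below 2 mm are dropped before radiation groups are assigned, as they rarely top 5 mm by day 12. Size those groups for an untreated range of roughly 5–15 mm.

The evidence on color is too thin to say how much of your shortfall it explains, so log shade and tumor size for each future round.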